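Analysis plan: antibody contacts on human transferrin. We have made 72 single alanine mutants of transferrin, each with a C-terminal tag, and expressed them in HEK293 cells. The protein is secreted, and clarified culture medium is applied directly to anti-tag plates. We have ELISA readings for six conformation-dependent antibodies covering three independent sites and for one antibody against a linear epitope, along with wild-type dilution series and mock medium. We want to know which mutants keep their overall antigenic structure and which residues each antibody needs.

The ELISA will be analyzed in the usual way. Retained binding needs further confirmation when a membrane protein has been extracted with detergent and enriched on lectin, because mutants that look sound after that treatment can look misfolded in cells. Transferrin is soluble, and we capture it by its tag straight from the medium. It has no membrane-embedded form for the plate to misrepresent, so a parallel screen on cells is unnecessary.

1. We will use the wild-type titrations to confirm that antigen and antibodies were in the linear range, since an excess of either can conceal partial losses. Saturated plates will be repeated at lower concentrations.
2. For each antibody, we will calculate percent binding as 100 × (mutant − mock)/(wild type − mock).
3. Mutants giving less than about 40% of the wild-type linear-epitope signal will be listed as poorly expressed or secreted. Their conformational readings will not be interpreted.
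4. Of the remainder, any mutant below 50% with all six conformational antibodies will be flagged as possibly misfolded. Simultaneous loss at three independent sites is unlikely to reflect a single missing contact.
5. Readings close to a cutoff will be replicated before we assign a category.
6. Among unflagged mutants, a residue will become an epitope candidate if the test antibody falls below 25% while noncompeting antibodies stay above 75%.
7. We will locate each candidate on the transferrin structure. A buried side chain may support the site from behind without touching the antibody, and we will mark such cases.

The report will list poorly expressed mutants, possibly misfolded mutants, and mutants that retain their overall antigenic structure as secreted protein, followed by the candidate residues for each antibody.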